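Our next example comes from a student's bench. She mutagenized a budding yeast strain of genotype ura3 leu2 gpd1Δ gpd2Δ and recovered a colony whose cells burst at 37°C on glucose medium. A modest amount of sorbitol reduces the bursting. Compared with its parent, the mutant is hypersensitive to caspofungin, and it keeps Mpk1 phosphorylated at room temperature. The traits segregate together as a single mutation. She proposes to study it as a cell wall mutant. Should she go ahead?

Ask yourselves when these signs would mislead her. They mislead when a cell makes glycerol and cannot let enough of it out. Turgor climbs, and even a reinforced wall comes under stress. Ordinarily we would check for that with Zymolyase kinetics, a glycerol assay and removal of the two genes needed for glycerol synthesis.

Now look at her genotype. GPD1 and GPD2 are already gone, and she is feeding the cells glucose. They have no appreciable glycerol to trap, yet the new mutation produces all three phenotypes. Glycerol pressure cannot be the explanation, and there is no reason to spend weeks on export assays. Notice also that Mpk1 is phosphorylated, so the stress signal is reaching the kinase.

So yes, she should go ahead with the usual reading. She should clone the gene by complementation, confirm the mutation by sequencing, and compare glucan, mannan and chitin with those of the parent. A wall defect is the right working hypothesis, and her job now is to find which component is affected.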